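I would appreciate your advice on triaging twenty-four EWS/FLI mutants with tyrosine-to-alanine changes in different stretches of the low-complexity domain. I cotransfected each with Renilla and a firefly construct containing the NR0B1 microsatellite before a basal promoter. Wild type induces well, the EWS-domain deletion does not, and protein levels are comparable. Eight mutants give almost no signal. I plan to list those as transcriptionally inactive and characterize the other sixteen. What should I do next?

Keep those eight in the screen. A mutant can be almost silent on the isolated repeat yet equal wild type on the native promoter, while rescuing only some endogenous targets. Your controls cannot reveal this. The evidence is limited to one mutant and promoter, so test whether it applies to yours.

Clone about 1.6 kb of the NR0B1 promoter, with the same repeat allele and the transcription start site, into a promoterless firefly vector. Run all twenty-four on both reporters with wild type, empty vector and the deletion. Changing the repeat's length is no substitute. Add repeat-free versions, and credit the microsatellite only if removing it lowers induction.

For each reporter, divide firefly/Renilla by its empty-vector value to obtain F, then calculate (F_mutant − 1)/(F_wild-type − 1). Set the inactive range from deletion replicates, and never average the reporters. Working on both means active, on one means context-dependent, and on neither means inactive in these assays.

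Finally, check each class, negatives included, by depletion, rescue and RNA sequencing against wild-type rescue. Test colony formation separately.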